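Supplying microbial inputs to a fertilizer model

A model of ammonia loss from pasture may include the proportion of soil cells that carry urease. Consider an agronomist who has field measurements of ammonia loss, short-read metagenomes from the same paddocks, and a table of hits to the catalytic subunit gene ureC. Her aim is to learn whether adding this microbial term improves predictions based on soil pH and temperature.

The input must be verified before the model is fitted. A short read can match a well-curated ureC reference while coming from a different enzyme. Because this background varies with community composition, the fitted coefficient may reflect unrelated organisms and can even take the wrong sign.

Count ureA, ureB and ureC separately, after confirming their co-occurrence and copy numbers in reference genomes. Convert each count to prevalence by dividing (hits ÷ length ÷ copies per carrier) by the average (hits ÷ length) of several universal single-copy genes.

The three should agree within counting error and single-copy scatter, come from the same lineages, and vary together across paddocks. Recompute from lineages common to all three, and test surplus reads against a general protein database. Check reference coverage too, since a low value may be an undercount.

Fit the model once per subunit, and accept a urease association only if every fit supports it. Where estimates still differ, present them all and use the lower, taxonomically credible ones as provisional measures of genetic potential.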